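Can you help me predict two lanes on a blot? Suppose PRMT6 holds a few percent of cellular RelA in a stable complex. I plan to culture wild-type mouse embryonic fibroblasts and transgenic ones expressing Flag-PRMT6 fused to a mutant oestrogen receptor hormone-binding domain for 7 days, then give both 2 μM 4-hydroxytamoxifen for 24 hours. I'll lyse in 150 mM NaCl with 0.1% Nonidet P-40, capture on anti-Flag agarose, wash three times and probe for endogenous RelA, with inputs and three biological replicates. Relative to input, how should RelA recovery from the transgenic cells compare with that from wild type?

I'll start with what the beads can capture. Wild-type cells contain PRMT6 and its RelA complex, but nothing carries Flag, so any RelA in that lane is nonspecific sticking. In the transgenic cells, 24 hours with 2 μM 4-hydroxytamoxifen should be ample to release the fusion from chaperones and let it accumulate in the nucleus and bind its partners. A stable complex should survive 150 mM salt, 0.1% Nonidet P-40 and three washes.

I wonder whether the oestrogen receptor domain could bring down RelA itself, since the receptor does interact with NF-κB and wild-type cells don't control for that. However, such binding would add to the transgenic signal, so it couldn't reverse the comparison. To dominate, this isolated domain would have to retain more RelA through the washes than the stable PRMT6 complex does, and I see little reason to expect that. A Flag-tagged receptor domain control would matter for proving which part binds, but the prediction doesn't depend on it.

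I also need to consider yield. The fusion shares RelA with endogenous PRMT6, and mild lysis may leave some chromatin-bound complex in the pellet. Those losses would have to push recovery down to bead background to erase the difference. With a reasonably expressed fusion, even a few tenths of a percent of total RelA should be detectable, so I'd expect losses to weaken the band without removing it.

I therefore expect clearly greater RelA recovery, relative to input, from the transgenic cells: a band at about 65 kDa, against little or nothing from wild type. As a rough estimate, recovery will range from a fraction of a percent to a few percent of the starting RelA. Loading inputs equivalent to about 1% and 5% of the lysate used should put that band on a useful scale.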